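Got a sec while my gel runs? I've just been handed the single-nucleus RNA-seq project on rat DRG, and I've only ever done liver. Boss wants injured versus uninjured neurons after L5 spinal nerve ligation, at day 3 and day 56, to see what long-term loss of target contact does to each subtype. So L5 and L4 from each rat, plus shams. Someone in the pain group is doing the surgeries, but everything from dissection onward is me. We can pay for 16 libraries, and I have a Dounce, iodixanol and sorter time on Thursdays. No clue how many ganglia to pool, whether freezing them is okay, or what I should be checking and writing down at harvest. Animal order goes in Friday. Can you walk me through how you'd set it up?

Raise one thing with your boss before Friday: day 56 doesn't guarantee lost target contact. L5 axons can grow around the ligature and reach the paw in three to four weeks, so those libraries may mix reconnected and disconnected neurons. Either frame it as long-term injury or ask the surgeon about resecting and capping the stump. Regrowth may vary with technique, so either way add a few rats for paw DiI tracing and look for labeled L5 neurons at day 56.

At each time point, I'd run three injured L5 libraries, three matching L4 and two sham L5, making 16. Pool three rats per library, so order 18 ligated and 12 sham, plus about six for practice and losses. Sham replication is thin, and L4 lacks its own level control.

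At harvest, confirm levels by following the nerves from the sciatic. Inspect the ventral side of the ligature for a new strand, photograph the injury and fix it to check for crossing axons before pooling. Record side, sex, behavior, ligature position and time to freezing.

Freezing is fine. Snap-freeze ganglia individually and store at minus 80 °C. DRG is much tougher than liver, so mince first, Dounce cold with RNase inhibitor, filter at 40 µm and clear myelin over iodixanol. Sort on DAPI with a 100 µm nozzle, aiming to recover 8,000 to 10,000 nuclei per library, and balance groups across Thursdays.

Neurons are a minority, so pilot NeuN enrichment, gating generously because injury can lower it. Injured neurons also lose subtype markers, so map to a reference atlas, check Atf3 and compare pseudobulk counts by library.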